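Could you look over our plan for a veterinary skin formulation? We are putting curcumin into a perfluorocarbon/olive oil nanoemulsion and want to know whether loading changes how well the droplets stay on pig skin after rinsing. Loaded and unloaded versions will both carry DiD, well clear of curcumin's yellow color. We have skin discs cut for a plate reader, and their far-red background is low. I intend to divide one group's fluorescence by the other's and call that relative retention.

That quotient could make the loaded droplets seem to rinse off more readily even if they cling equally well. Expect them to start out dimmer, because curcumin suppresses DiD's signal when both are confined in the droplet oil, despite the wavelength gap.

Before using any skin, prepare loaded and unloaded emulsions with DiD, and another pair with DiR, a near relative that curcumin seems to leave unchanged. Match oil, cosolvent and processing exactly. Resuspend, dilute twofold in water down to 1:16, and read every level, including neat, in triplicate at constant gain. Use 644/665 nm for DiD and 750/780 nm for DiR.

Next, find R = (loaded − blank)/(unloaded − blank) at each level. Go forward with the dye that stays at 1 within batch-to-batch variation. I expect that to be DiR, but the evidence is sparse and your own ratios should decide. If neither passes, convert each group's signal using its own formulation's standards on skin. Check fading at 37 °C and settling separately, and remeasure R if you add a thickener or otherwise reformulate.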